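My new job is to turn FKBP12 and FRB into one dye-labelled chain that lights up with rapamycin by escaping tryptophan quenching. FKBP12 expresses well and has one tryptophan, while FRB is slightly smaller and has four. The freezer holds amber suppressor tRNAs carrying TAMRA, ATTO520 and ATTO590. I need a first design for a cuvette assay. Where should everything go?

I'm really designing a dark state that has to be reversible. With any quencher that works by touch, proximity sets how dark it gets, but only the portion that the ligand undoes becomes signal.

Leading with FKBP12 for its expression would probably leave the dye short of tryptophan contacts. Compensating with a linker dye, as antibody sensors sometimes do, costs response in this pair, possibly because mutual dye quenching survives binding. Either choice would waste an already modest signal.

So I'll use just one dye, at the N-terminus, and put the tryptophan-rich FRB next. The chain will run from the amber tag through about eight flexible residues, FRB, about fifteen unlabelled flexible residues and FKBP12 to a purification tag. I'll begin with ATTO520, an empirical preference, and look for about 1.5-fold brightening with 1 µM rapamycin against a solvent control.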